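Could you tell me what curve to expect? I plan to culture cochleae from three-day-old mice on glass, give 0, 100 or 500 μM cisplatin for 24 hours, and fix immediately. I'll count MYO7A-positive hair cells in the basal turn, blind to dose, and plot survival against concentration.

Your count relies on poisoned cells continuing to advertise their identity. Stressed cells often stop doing so, and are then recorded as absent. Immunologists meet this when receptor-binding probes miss tumour T cells, probably because those impaired cells have too few or too weak receptors.

With MYO7A as your identifier, expect apparent devastation at the top dose, where the curve will be most wrong. Hair cells really die at 100 μM, but at 500 μM nearly all remain while MYO7A becomes barely detectable, probably through inhibited protein synthesis.

Add phalloidin and a nuclear dye, and score a bundle above an intact nucleus as present regardless of MYO7A. Give parallel explants 24 hours without drug, and expect nearly full staining to return while structural counts hold steady.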